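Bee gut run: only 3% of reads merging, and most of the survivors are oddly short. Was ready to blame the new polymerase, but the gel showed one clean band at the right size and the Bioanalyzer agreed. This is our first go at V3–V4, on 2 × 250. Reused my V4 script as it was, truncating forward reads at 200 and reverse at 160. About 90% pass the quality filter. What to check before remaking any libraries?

Your truncation lengths are almost certainly the cause, and the libraries should be fine. V3–V4 is about 400 to 430 bases without primers, but 200 plus 160 gives only 360, so the reads never meet. Only unusually short products, often off-target ones, can merge. The quality filter doesn't test overlap, hence the 90% pass rate.

I'd rerun a few samples from the raw files, assuming you're using DADA2:

1. Update the primer removal. The script may still be looking for V4 primers or trimming their lengths. Give cutadapt your V3–V4 pair and confirm that most reads match.

2. Check the remaining read lengths. With the usual 341F and 805R, expect about 233 forward and 229 reverse, or less with spacers. Reads shorter than truncLen are discarded, so setting it to 250 would lose everything.

3. Try truncating at 228 forward and 222 reverse. That leaves about 20 bases of overlap on the longer amplicons, and DADA2 needs 12 by default. Keep the total above about 445.

4. Expect the filter to pass fewer reads now that the tails are included. If losses are heavy, relax maxEE to 2 forward and 4 or 5 reverse, then relearn the error rates.

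5. Update any V4 length filter or V4-trained classifier further down the script.

Most filtered reads should now merge, with peaks near 405 and 425 bases. Check that the longer peak is well represented, because marginal overlap selectively loses bee gut staples such as Lactobacillus, Gilliamella and Snodgrassella.

If merging stays poor, inspect the reverse quality profile and try skipping truncation or lowering minOverlap to 10. If the tails are unusable, analyse the forward reads alone, which should still resolve the main bee gut genera, or resequence the same libraries at 2 × 300.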